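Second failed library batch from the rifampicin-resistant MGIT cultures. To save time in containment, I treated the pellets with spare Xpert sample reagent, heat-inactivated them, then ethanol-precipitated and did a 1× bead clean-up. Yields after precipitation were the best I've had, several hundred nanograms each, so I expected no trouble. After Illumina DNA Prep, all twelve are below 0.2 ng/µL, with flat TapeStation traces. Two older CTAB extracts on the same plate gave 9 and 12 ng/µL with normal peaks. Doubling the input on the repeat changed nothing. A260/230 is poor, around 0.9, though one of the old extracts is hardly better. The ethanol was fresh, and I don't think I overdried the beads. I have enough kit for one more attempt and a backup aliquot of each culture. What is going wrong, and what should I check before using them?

The Xpert sample reagent is the most likely cause. Its extracts can give high yields after precipitation and still fail Illumina DNA Prep, even after further purification. It contains sodium hydroxide and isopropanol and may denature or damage the DNA, but the mechanism is uncertain, since GenoLyse is also alkaline and can give good libraries after precipitation and bead clean-up. The CTAB controls clear the kit, and their similar A260/230 makes that ratio a poor explanation.

If your yields came from a NanoDrop, they may also have been largely RNA breakdown products and carryover, with little DNA surviving the beads. Measure the final eluates and a CTAB extract by both Qubit dsDNA HS and NanoDrop. Then run a PCR for a mycobacterial target of about 600 bp, which tests usable DNA better than yield does. I'd expect only the CTAB extract to amplify. Either way, I wouldn't spend more kit on the Xpert extracts.

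Re-extract the backups without Xpert reagent, first subculturing a little of each if they are viable. Use your validated heat inactivation in water or TE before anything leaves containment, then the CTAB method that has already worked. Bead beating followed by a 1× bead clean-up is a quicker alternative. Try two cultures first, and elute in 10 mM Tris.

Before committing the kit, check that the new extracts pass the same PCR, though that doesn't guarantee a library. Also check Qubit dsDNA concentrations and, if possible, a genomic TapeStation trace. Aim for 100 ng in up to 30 µL with five PCR cycles. Inputs down to 1 ng work with more cycles, twelve for 1 to 9 ng. If you can spare the reactions, run one new extract beside a CTAB control before the rest. If yields are too low, grow more from the subcultures, and get resistance testing under way separately so that patients' results aren't delayed.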